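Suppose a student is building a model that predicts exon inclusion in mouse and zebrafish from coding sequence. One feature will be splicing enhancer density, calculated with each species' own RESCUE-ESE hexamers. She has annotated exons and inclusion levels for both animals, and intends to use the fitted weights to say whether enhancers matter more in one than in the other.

Amino acid usage changes with distance from exon boundaries, providing a motif-free reference for any enhancer list.

**1. Why might her weights mislead?**

Her feature may measure different things in the two animals. Their boundary trends are similar, yet the largely C-rich, A-poor zebrafish hexamers favour amino acids avoided near boundaries. The mouse list agrees with mouse trends.

**2. What should she calculate before training?**

She should compare A and C content in shared and species-specific hexamers. For each amino acid, splitting sixfold ones into two codon blocks, she should rank-correlate usage with distance over codons 2 to 34 of each exon half. She then scores its codons in all hexamer frames as (observed − expected) / standard deviation, against random sets at genomic codon frequencies. A clearly negative rank correlation between scores and trends means agreement.

**3. What should she do about disagreement?**

Dropping the C-rich motifs could hide a real difference. She should fit the model twice, with the native lists and with a common set, starting with the shared hexamers. If the species contrast in weights changes, she should call it unresolved.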